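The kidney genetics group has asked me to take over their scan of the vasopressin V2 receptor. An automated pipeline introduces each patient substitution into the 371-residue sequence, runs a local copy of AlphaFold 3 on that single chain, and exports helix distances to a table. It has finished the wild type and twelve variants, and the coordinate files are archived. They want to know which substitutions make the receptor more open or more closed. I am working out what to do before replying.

The table cannot tell me what is sitting between the helices. With no partner supplied, AlphaFold 3 may fill the G protein site with the receptor's own disordered C-terminus. I would expect that to favor opening, and a poor confidence score would not prevent it. Sharing one tail sequence does not guarantee that the error cancels, because insertion could vary among variants and seeds.

So the important edit belongs at the start of the pipeline, where the sequences are written. A filter on the output would come after the helices had already been placed.

First, I will retrieve the coordinates, count occupied cavities for each variant, and compare their widths with those of empty ones. Evidence for this behavior is limited, so I should see what V2 actually does.

Second, I will terminate every input just beyond helix 8, using experimental structures and the pLDDT profile. A pilot must show an intact helix 8 and similar distances with a slightly shifted endpoint. All variants will share the mature N-terminus, and I will add a column for its entry into the hormone pocket.

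Third, I will request 20 seeds and five samples per seed for every sequence, shortened and complete.

Fourth, I will export four Cα distances. Two will span the hormone pocket, and two will join generic positions 3.50 to 6.36 and 5.58 to 8.47. I will view each pair as a two-dimensional histogram against active and inactive structures of V2 or close relatives.

Fifth, I will compare lengths. Opening that needs the tail is suspect, while opening that remains could still reflect N-terminal contacts or training bias. Then I can compare shortened variants with shortened wild type.

The group will get hypotheses for signaling assays, since these counts are not equilibrium occupancies. Any substitution within the tail needs a separate analysis that retains it.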